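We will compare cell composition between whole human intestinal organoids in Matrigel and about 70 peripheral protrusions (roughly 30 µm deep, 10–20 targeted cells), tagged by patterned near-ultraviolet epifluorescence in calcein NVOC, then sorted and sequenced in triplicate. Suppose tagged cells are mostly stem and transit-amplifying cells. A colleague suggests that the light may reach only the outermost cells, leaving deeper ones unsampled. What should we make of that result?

Consider a cell on the far side of a protrusion. It has taken up caged calcein and sits behind largely transparent Matrigel and about 30 µm of unpigmented tissue, only two or three cell widths. When the light arrives, some is absorbed or scattered, but scattering by cells is mostly forward, and attenuation lengths in such tissue are roughly many tens of micrometres or more. The cell should therefore receive a substantial fraction of the surface dose. To be missed, it would need to fall below the sorting gate while its neighbours cleared it, which is unlikely unless activation is marginal throughout. Moreover, a protrusion is essentially a single epithelial layer around a lumen, so its near and far walls should contain similar cell types. There is no concealed core of differentiated cells for shallow illumination to miss.

Epifluorescence is actually more likely to tag a few extra cells above or below the target, because the light is not confined to one plane. Choosing peripheral protrusions limits this, and any organoid body cells included would tend to weaken the enrichment.

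After illumination, the cell retains the charged dye while it is released from Matrigel, dissociated and sorted. It may begin a stress response during those waits, but its identity will not be rewritten in that time, and cells from whole organoids undergo comparable handling.

The result should therefore be taken as a fair description of the targeted protrusions: they consist mostly of stem and transit-amplifying cells, and a higher proportion than in whole organoids supports their being crypt-like proliferative zones. Poor penetration is not a persuasive explanation at this depth. A confocal stack through a few tagged protrusions would show the colleague the extent of labelling, but the interpretation need not wait for it.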